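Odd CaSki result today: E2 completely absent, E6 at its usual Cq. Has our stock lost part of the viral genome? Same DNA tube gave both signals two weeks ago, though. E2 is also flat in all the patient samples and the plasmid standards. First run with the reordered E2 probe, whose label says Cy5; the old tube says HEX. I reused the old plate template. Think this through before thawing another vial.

This is almost certainly a channel mismatch: my old template reads E2 in HEX, and the new probe is Cy5. A deletion in CaSki couldn't flatten the plasmid standards, so there's no need to thaw a vial.

- I'll first reassign E2 to Cy5 in a copy of the run file. If the instrument collected that channel, today's data should be recoverable.
- If it didn't, I'll confirm the instrument supports Cy5, update the template and rerun a standard, CaSki DNA and a blank, with the old HEX probe alongside if any remains.
- If only the new probe still fails, I'll check its ordered sequence, quencher and dilution. If both fail, I'll check the E2 primers.

Today's patient E2 results can't be scored as negative, and the Cy5 probe needs its own standard curve.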